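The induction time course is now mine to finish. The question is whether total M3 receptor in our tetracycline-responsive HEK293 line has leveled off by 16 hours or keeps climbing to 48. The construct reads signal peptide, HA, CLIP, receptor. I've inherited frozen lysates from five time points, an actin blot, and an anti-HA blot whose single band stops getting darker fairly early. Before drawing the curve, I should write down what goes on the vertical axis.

A receptor tagged this way can exist in mature and immature forms that anti-HA does not see equally, even once denatured. The mature, N-glycosylated form may be the bulk of the protein and give no HA signal. My early plateau could therefore be a steady precursor pool while finished receptor keeps accumulating.

I'll rerun the series using anti-SNAP serum that also picks up CLIP. I need fresh parental and uninduced controls, plus a dish given about 6 µM tunicamycin from the moment of induction until harvest. On this new blot, real receptor bands won't be in the parental lane, and blocking glycosylation should trade the slow, mature band for a faster one.

The vertical axis will be (mature + immature) / actin, with background removed from each signal. Underneath, I'll plot mature / (mature + immature) to see whether processing shifts over time.

I can't assume our HA antibody has this fault, since there is little evidence on how general it is. Putting the same lysates under both antibodies will tell me whether the inherited blot is usable.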